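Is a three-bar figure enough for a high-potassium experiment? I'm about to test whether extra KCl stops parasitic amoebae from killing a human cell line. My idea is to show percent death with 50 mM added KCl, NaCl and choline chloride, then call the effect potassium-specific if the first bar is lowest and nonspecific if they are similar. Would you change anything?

I would, because similar bars wouldn't show that the effect is nonspecific. When Entamoeba histolytica attacks human epithelial cells, both of your controls can suppress most of the death at 50 mM. Why they do is unresolved. It takes around three times as much NaCl as KCl to halve killing, but your dose can put both close to their maximum effect.

Find out whether this applies to your cells by adding a bar for amoebae without extra salt and a 12.5 mM bar for every salt. Check toxicity and assay interference using the same salts in parasite-free and detergent-lysed wells.

Should KCl protect while the controls stay level with no addition, one dose makes your case. Should a control protect, replace the bars with dose-response curves spanning a few millimolar to 50 mM. Include potassium sulfate at half the molarity, plotted as potassium, to confirm the effect with another anion. Check the fits and compare IC50 values with confidence intervals. Write "potassium-selective" only when the two potassium curves sit together, clearly left of the controls.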